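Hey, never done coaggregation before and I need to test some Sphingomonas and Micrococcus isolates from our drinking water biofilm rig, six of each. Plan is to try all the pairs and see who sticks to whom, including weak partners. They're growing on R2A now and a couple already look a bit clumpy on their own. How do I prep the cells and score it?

I'd use the visual tube assay. All combinations give 66 pairs, plus 12 controls of each isolate mixed with itself.

Grow about 50 mL of each in R2A broth at 25°C with shaking. Start with 48 hours, but try 24 and 72 too, since coaggregation in freshwater isolates can come and go with culture age. Spin at 4,000 g for 10 minutes, longer for loose pellets, wash three times in sterile deionized water, and resuspend to an OD600 of 1.5. Filtered rig water is a good alternative for matching your system's chemistry.

Mix 200 µL of each partner in a small glass tube, vortex for 10 seconds and roll gently for 30. Read against a dark background immediately and after one and two hours. Score 0 for an even suspension, 1 for tiny clumps in turbid liquid, 2 for obvious clumps that stay suspended, 3 for settling flocs with some turbidity, and 4 for large flocs that settle immediately, leaving clear liquid.

For the clumpy isolates, pipette thoroughly, let lumps settle for five minutes and adjust the OD of the upper suspension. Only count pairs that clump more than both self controls.

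Repeat with three independent cultures, and check weak pairs by phase contrast. Rods and cocci are easy to distinguish, so you can see whether clumps contain both genera.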